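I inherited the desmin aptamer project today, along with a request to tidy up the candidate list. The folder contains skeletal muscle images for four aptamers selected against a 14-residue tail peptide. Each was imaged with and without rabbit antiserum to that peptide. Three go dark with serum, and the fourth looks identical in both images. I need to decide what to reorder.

Fourteen residues could hold two epitopes, and I don't know that this rabbit covered both. I can't call the fourth aptamer off-target yet. I'll capture the antibodies on protein A, add peptide to half, wash, and compare aptamer retention by real-time PCR. If peptide boosts recovery of the fourth but not of a blocked aptamer, a second site is plausible. Then I'll stain with a 50-fold molar excess of soluble desmin present, which should dim this aptamer and spare an unrelated one. Meanwhile, it stays listed as unresolved.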